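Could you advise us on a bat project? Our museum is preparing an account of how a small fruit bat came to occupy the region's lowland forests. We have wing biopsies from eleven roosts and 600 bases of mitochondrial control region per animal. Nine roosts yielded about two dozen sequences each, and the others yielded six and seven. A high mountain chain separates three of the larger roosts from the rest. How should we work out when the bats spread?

Your main job is to establish whether there is one event to date. The standard spatial expansion fit in Arlequin assumes so. If the counts of pairwise differences have two nonzero modes, its time estimate, τ, usually settles on the stronger, and the fit test may raise no objection. Roosts with the same past can thus receive widely different ages.

First, fit the nine larger roosts, provided each is polymorphic. View every fitted curve on top of its data and write down which mode it captures and which it misses.

Second, make a pooled plot for each side of the mountains, even if roosts on a side differ genetically. This can recover a mode that one roost has lost by chance. Subdivision also produces modes, so look for the same ones inside roosts.

Third, decide. One shared nonzero mode with an acceptable fit lets you use τ and its bootstrap limits. Two repeated modes, or high and low sets of τ, call for simulation. Please don't average them.

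Fourth, build single and successive expansion scenarios in SPLATCHE, which may take some reprogramming. In the second scenario, fill a grid and then colonise a vacant one with roughly 50 founders. A 50 × 50 grid with capacity 50, migration 0.1 and growth 0.2 is a starting point to tailor to bats. Use your own sample sizes and let the modes set the times.

Fifth, generate 1,000 replicates apiece. Compare your curves with their means and 95% envelopes, and your roost-to-roost variation with individual replicates. Don't insist on significant Tajima's D or Fu's Fs.

Finally, date supported modes as years = mode × g/(2 × μ × 600), where g is generation length in years and μ is the per-site, per-generation rate. Show ranges across roosts and rates, because a tenfold slower rate means tenfold older dates.

I would present two waves as tentative, since resemblance to tuned simulations at one locus is weak evidence. Map the haplotype groups and add nuclear loci to check for long-separated lineages or renewed contact.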